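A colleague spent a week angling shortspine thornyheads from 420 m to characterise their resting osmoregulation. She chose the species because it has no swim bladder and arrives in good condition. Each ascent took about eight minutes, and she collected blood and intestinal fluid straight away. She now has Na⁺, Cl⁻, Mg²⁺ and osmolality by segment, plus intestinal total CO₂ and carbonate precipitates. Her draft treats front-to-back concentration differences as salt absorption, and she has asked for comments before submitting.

Seawater is richer in NaCl and poorer in Mg²⁺ than a marine fish's intestinal fluid, so any that enters from the front creates the pattern expected from absorption. An eight-minute tow can apparently do this even to a healthy-looking fish with no swim bladder. The draft cannot yet distinguish the two explanations.

She can start by comparing anterior fluid with plasma in each animal. Their osmolalities should be almost equal at rest. A gap approaching 100 mOsm/kg, together with elevated Na⁺ and diluted Mg²⁺, would suggest intrusion. Small error bars would not answer the concern, because all the fish shared the same ascent.

The resting claim needs recovered fish, which she can obtain as follows.

1. She should catch more thornyheads, placing most directly in aerated seawater at bottom temperature and sampling the remainder aboard for comparison.
2. Provided they survive well, she should hold them quietly and sample across about nine days to seven weeks. The shortest sufficient period is unknown, so she must confirm a plateau.
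3. Each held fish should go at least four days without feeding or handling, and gut contents should be logged for both groups.
4. Every fish should be bled and euthanised, with segments emptied separately and solids removed by the same procedure.
5. The analysis should include group, segment and their interaction, with samples grouped by fish. Anterior Na⁺ gives a rough seawater fraction through (deck − recovered)/(seawater − recovered).

If the gradient disappears with recovery, capture is its likely source, although the change in pressure remains an alternative. Chasing spare recovered fish through warming water for eight minutes, then sampling plasma and gut fluid, would test stress without towing.

Without another trip, she should present the ions and osmolalities as post-capture values and remove the absorption claim. Her total CO₂ values and the precipitates' mass and mineral composition can probably stand, as these appear little affected.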